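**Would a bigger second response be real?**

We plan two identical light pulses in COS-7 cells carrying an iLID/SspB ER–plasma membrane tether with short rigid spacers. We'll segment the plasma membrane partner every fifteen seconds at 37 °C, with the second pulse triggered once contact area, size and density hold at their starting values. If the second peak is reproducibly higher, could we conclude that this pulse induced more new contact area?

**Best answer**

Restimulating a structure held by many bonds raises the question of carryover, especially when those bonds have been lengthened. Greater reach probably engages more of them. In these tethers, longer rigid spacers give faster, larger contacts that dissolve slowly and leave a higher plateau, so leftover area can pass for new growth.

That error requires extra area to remain when the next pulse starts. Your trigger requires a measured return to baseline, which is exactly the condition for repeating stimulation. Any cell receiving both pulses begins them at the same level.

So yes, a higher second peak means more newly induced area in those cells. Subtract the baseline and compare the two peaks as paired measurements, as usual.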